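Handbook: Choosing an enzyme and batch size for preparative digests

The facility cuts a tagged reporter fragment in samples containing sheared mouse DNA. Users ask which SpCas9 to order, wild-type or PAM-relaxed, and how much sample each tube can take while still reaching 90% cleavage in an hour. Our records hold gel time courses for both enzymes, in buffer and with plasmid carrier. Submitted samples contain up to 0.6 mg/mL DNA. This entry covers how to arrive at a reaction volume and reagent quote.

A cleavage curve depends on the kind of background DNA as well as its mass. Near 0.6 mg/mL, sheared genomic DNA can hold wild-type to around one-fifth cleavage, although its fast rate constant resembles that in plasmid. Relaxed variants may yield nothing detectable. A quote based on plasmid rates can therefore promise a yield the digest will not reach.

1. Incubate equimolar enzyme and target to their endpoint. The fraction cut estimates active enzyme, which may be only half the nominal amount.
2. Prepare the user's DNA at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. Give any proposed stand-in its own series, because one DNA cannot calibrate another.
3. Combine each dilution with 10 nM reporter before adding 100 nM ribonucleoprotein, so the enzyme meets both DNAs together.
4. Quench aliquots from a few seconds to two hours, including one at an hour. Early points distinguish a quick, low plateau from slow cutting.
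5. Fit the fraction of all reporter cleaved to Y = A₁(1 − exp(−k₁t)) + A₂(1 − exp(−k₂t)), dropping the second term if it is poorly determined. Let the amplitudes float and record them. Setting the last point to 100% would make a failed digest look complete.
6. Enter flat curves as below detection and retry with less DNA. Enzyme rates can be compared only where both give product.
7. Try a second guide and a gel shift with catalytically inactive Cas9. Reduced reporter binding supports trapping by the background.
8. For each enzyme, find the highest dose giving Y of at least 0.9 at one hour. Divide sample mass by that concentration to obtain the volume, and price the reagents accordingly.

The rough sizes above come from sheared salmon sperm DNA and may differ for mouse preparations. Confirm the chosen conditions on one real sample before ordering, and pilot intact DNA or chromatin afresh.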